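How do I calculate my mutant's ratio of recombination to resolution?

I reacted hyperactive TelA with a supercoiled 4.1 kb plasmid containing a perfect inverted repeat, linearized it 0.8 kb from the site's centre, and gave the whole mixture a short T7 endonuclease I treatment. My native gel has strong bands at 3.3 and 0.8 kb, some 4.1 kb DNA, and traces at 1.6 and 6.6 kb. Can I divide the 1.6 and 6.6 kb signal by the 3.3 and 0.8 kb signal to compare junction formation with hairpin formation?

That ratio would probably count most of your junctions as hairpins. You are assuming that the nuclease leaves two arms on each product. With junctions made by hyperactive TelA at a perfect inverted repeat, even brief digestion gives predominantly single arms, apparently by cutting all four strands. Yours would run at 3.3 and 0.8 kb, on top of the resolution products.

Repeat the reaction and keep a linearized aliquot free of T7 endonuclease I. In that lane, measure the slow species and the two arm-length bands. Then purify each slow species and run it with and without nuclease. Also digest unreacted linear plasmid. If both controls stay intact, conversion into 3.3 and 0.8 kb pieces supports counting that species as junction DNA.

Using the undigested lane only, calculate:

Ratio = signal in verified slow species / combined signal at 3.3 and 0.8 kb.

This compares DNA mass in the two product classes. Don't rescue the old gel with a correction factor. Single-arm dominance has only qualitative support from one system, and proportions vary, so check your own purified digests.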